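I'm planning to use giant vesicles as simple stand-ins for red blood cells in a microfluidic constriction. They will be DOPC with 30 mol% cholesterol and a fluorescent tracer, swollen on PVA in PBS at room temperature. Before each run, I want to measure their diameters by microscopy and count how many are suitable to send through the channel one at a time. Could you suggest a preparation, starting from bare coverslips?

Collect the vesicles by gently pipetting just above the film, and do not tap the chamber. With plain DOPC on PVA at room temperature, PBS produces crowded hemispheres that remain attached. Tapping, though fine in low-salt Tris, releases these as dense clusters, whereas gentle pipetting frees single vesicles. That behavior is unproven for cholesterol mixtures, so use this as your starting procedure and inspect the first harvest.

1. Plasma clean the coverslips, spin coat them with 5% PVA of molecular weight about 145,000, and dry them at 50°C for 30 minutes.
2. With a microsyringe, spread 5 µl of your mixture at 1 mg/ml over a circle 22 mm wide, giving about 1.3 µg/cm². Make the layer even, since drops or stripes yield fewer detached DOPC vesicles.
3. Leave the coverslips under vacuum for at least two hours.
4. Add 1 ml of PBS and allow about an hour at room temperature. Meanwhile, coat an observation chamber with 3 mg/ml beta-casein.
5. Examine the film under fluorescence, noting whether you have spheres or attached domes and how closely they sit.
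6. Bring a pipette tip to just above the surface and gently draw up and expel 200 µl of the buffer. Keep the sample out of the sonic bath, where DOPC vesicles gain internal tubules and attached debris within seconds.
7. Move the suspension to the coated chamber with a cut tip.
8. Measure diameters and tally single, clustered and defective vesicles. Plain DOPC gives free vesicles of roughly 10–100 µm this way, which is a useful point of comparison.

If some clusters remain, don't count on an even thinner film to remove them, as you may simply get fewer vesicles. Once the tally shows enough clean singles of the size your channel needs, keep those settings and begin the flow runs.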